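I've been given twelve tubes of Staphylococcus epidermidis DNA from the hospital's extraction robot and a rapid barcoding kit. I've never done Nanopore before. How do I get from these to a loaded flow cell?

Allow three hours and follow Nanopore's protocol for your kit version; these amounts are for V14. Check the flow cell in MinKNOW (at least 800 pores), then Qubit the DNA and adjust each sample to 200 ng in 10 µl. Bead-concentrate weak extracts.

If the robot is a Qiagen EZ1, use at most 2 µl of extract plus water, as its buffer may inhibit barcoding. About 125 ng can suffice; far below that, bead-clean into water. These limits are unconfirmed for V14, so barcode a cleaned duplicate too.

Add 1.5 µl of a different barcode to each, and incubate for two minutes at 30°C, then two at 80°C. Pool, bind to an equal volume of beads, wash twice with 80% ethanol and elute in 15 µl. Add 1 µl of diluted adapter to 11 µl and wait five minutes.

Draw back any air from the priming port, since bubbles destroy pores. Prime with 800 µl of priming mix, wait five minutes, open SpotON and add another 200 µl through the priming port. Mix the library with 37.5 µl sequencing buffer and 25.5 µl freshly resuspended library beads, then drip it into SpotON.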